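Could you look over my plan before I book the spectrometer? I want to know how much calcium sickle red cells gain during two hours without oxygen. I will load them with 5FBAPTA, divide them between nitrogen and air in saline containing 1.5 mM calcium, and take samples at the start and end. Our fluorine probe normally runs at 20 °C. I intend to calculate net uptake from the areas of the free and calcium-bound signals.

Change the recording conditions, because there is a third signal to count. It lies near 7.3 ppm and is attributed to calcium-loaded chelator attached to protein. At 20 °C it is too wide to see, and you could overlook about a third of the chelated calcium.

Wash each sample in calcium-free saline to remove external calcium and leaked chelator. Carbon monoxide makes hemoglobin diamagnetic, but it also prevents sickling, so in your case apply it after the incubation. Freeze and thaw the cells, then collect fully relaxed lysate spectra at 37 °C.

Fit the free peak (F, 0 ppm), the ordinary complex (B, 5.8 ppm) and the broad peak (P), making sure that baseline correction leaves P intact. Your bound fraction is (B + P)/(F + B + P). Multiply it by total chelator per liter of cells, found by adding a known amount of its potassium salt. Subtract the starting value, divide by two hours, and compare nitrogen with air.

The identity of P is inferred indirectly, so confirm that it grows in an aliquot given calcium and an ionophore.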